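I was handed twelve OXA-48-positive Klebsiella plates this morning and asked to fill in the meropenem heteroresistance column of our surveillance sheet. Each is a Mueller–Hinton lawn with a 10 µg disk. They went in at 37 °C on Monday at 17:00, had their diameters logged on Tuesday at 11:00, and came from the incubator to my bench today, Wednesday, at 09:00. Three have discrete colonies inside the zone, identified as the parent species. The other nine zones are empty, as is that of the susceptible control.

The obvious move is to enter three positives and nine screen-negatives straight from the plates. Is there any reason to hesitate?

There would be if these were only overnight cultures. Survivors in an OXA-48-like producer can remain invisible at 18–20 hours and show up by 40. An empty zone at that early stage is undetermined, and I would have to put it back with the control.

But Monday at 17:00 to Wednesday at 09:00 is 40 hours. These plates have already had the time the screen requires, so I can read them as they stand. The control is clear after the same period, which argues against drug decay alone producing the colonies. Tuesday's diameters were taken at 18 hours, so those are the right ones for susceptibility categories.

I am entering three as positive and nine as screen-negative, with the incubation time beside them and OXA-48 status in its own column. As usual, these are screening results, and very rare subpopulations could go unseen. No further incubation is needed.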